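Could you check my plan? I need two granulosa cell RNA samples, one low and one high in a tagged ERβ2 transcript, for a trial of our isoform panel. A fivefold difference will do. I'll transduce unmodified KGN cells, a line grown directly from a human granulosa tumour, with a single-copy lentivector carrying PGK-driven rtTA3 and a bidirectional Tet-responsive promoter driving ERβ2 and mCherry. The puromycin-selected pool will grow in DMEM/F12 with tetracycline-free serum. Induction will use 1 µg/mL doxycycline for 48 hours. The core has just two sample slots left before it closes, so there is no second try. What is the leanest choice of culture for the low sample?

The core will measure transcript abundance averaged over a pool, so the relevant quantity is the ratio of induced to basal RNA. The obvious economical low sample is the same pool without doxycycline. It will probably contain some tagged transcript even if it looks mCherry-negative, but leak defeats your purpose only if it exceeds a fifth of the induced level.

I see little reason to expect that. A single-copy rtTA3 system given 1 µg/mL doxycycline for 48 hours should induce by tens of times or more. Some integrations will sit beside enhancers and leak, while others will respond poorly, but a pool averages these, and puromycin selects against wholly silent insertions. Nearby PGK activity could raise the baseline somewhat, though hardly enough to consume that margin.

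The more serious possibility would be something activating the promoter without added drug. Tetracycline-free serum removes the usual source. A line immortalised with a Tet-controlled construct could carry its own transactivator, but unmodified, tumour-derived KGN has none. Endogenous ERβ2 lacks the tag, and even if the panel counts both forms, native expression should be small beside that from an induced promoter. ERβ2 or doxycycline might alter growth and other transcripts, but you are testing a panel and making no biological attribution.

Untransduced cells would give the widest separation, which is tempting with only two slots. However, they require a separate culture and supply a sample with no tagged transcript, whereas you asked for a low one. Your modest threshold does not justify the change.

Use the same puromycin-selected pool without doxycycline as the low sample. Split it once, induce one half for 48 hours, and harvest both together. I am confident the difference will comfortably exceed fivefold, and no additional culture is needed.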